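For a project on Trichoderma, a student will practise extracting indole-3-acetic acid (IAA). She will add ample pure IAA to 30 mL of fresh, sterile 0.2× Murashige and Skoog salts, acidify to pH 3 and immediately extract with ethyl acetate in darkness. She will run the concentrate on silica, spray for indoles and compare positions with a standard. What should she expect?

Model answer: IAA is sensitive to light, but working in darkness takes care of that. Naming a spot by its position resembles a riskier practice, since any two substances that move alike are read as one. In lipid attachment assays on the protein LC3B, for example, a soluble intermediate can swell the gel band attributed to product.

That error needs a second substance. Live Trichoderma can supply one in this dilute medium, giving a spot at IAA's height even when IAA is undetectable. Her flask, however, holds sterile salts and one pure indole, with nothing growing to make another.

She should expect a spot level with the standard and can call it IAA. Acidification lets the compound pass into ethyl acetate, so she can dry that layer, redissolve it in 50 µL, run 5 µL and read the plate by position as planned.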